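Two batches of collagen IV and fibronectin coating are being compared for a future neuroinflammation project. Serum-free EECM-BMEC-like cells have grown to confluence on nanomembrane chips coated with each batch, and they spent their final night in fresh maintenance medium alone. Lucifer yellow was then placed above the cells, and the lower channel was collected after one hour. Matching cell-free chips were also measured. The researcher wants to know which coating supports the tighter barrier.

The usual approach converts dye passage into permeability, and its flaw is that it cannot distinguish loose junctions from missing cells. That matters after overnight TNF-α, IL-1β and IFN-γ, which together can remove these cells at only 50 to 100 pg/ml each. These confluent cultures received maintenance medium alone, so the ordinary calculation applies.

Dye crosses area A at a rate proportional to the concentration difference. While the lower channel stays dilute, that difference is approximately the input concentration Ci. The amount transferred in time t is therefore Ps·Ci·A·t, where Ps is the permeability of the whole system.

The same amount is recovered as concentration Ct in collected volume V. Equating the two gives Ps = Ct·V/(Ci·t·A). Using cubic centimeters, minutes and square centimeters gives cm/min.

The dye passes through cells and coated membrane in succession, so their resistances add. Endothelial permeability Pe thus follows from 1/Pe = 1/Ps − 1/Pm, with Pm taken from cell-free chips bearing the matching coating.

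Compare Pe across replicate chips. Lower values mean a tighter barrier.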